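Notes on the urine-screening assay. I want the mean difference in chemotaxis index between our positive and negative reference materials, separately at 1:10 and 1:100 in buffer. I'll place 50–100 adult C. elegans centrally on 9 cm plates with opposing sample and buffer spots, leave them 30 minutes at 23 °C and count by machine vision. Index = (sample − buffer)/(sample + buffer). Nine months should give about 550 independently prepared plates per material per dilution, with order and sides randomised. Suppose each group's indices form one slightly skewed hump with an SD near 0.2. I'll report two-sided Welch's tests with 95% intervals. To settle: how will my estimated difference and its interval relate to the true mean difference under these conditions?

If this study gave a wrong answer despite tidy plates and balanced sides, I would first look for dependence between plates. Worms from one culture share their age and feeding history, and plates run on one day share humidity and handling. A shift common to both materials largely cancels because you randomise their order. The harder case is a difference between materials that itself varies by day. That could make the interval too narrow if the variation were substantial and the plates came from a few large batches. With independently prepared plates spread over nine months, there is little reason to expect that here.

Next I would consider the shape of the data, since the index is bounded and your distributions are slightly skewed. Welch's method needs the difference in means to be approximately normal, and averaging 550 plates per group achieves that comfortably. It would take extreme tails or a few dominant outliers to spoil the coverage, and a single hump with an SD of 0.2 suggests neither. Variation in how many worms reach the spots makes some plates noisier, but that noise is already included in the SD.

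Your estimate should therefore be essentially unbiased for the true mean difference between these two materials at each dilution. Its standard error will be about 0.2 × √(2/550), or 0.012, giving a 95% interval of roughly the estimate ± 0.024. About 95% of intervals obtained this way would contain the true difference, with that coverage applying to each dilution separately. A true difference of about 0.034 would be detected with roughly 80% power, and one of 0.05 almost always. The analysis is sound as planned.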